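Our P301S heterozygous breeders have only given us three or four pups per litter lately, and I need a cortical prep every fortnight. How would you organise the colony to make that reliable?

I'd cross young heterozygous males with wild-type females and run timed matings every fortnight, aiming for two or three litters per prep. Small litters most often reflect ageing or transgenic dams, or an inbred background.

1. Keep four to six proven, singly housed studs aged two to six months. Assuming yours are PS19, replace them by six months, before motor problems set in.
2. Use wild-type females of the same background, aged two to five months. If litters stay small after two rounds, try fresh stock and check diet, light cycle and rack vibration.
3. Set up about six females each fortnight, one or two per male. Adding soiled male bedding three days beforehand helps synchronise oestrus.
4. Pair for up to three nights and check plugs early each morning, counting that day as E0.5. Expect roughly half to conceive, and adjust numbers to your own rate.
5. Weigh at plugging and ten days later. A gain of 2 g or more usually means pregnancy, and empty females can rejoin the rotation.
6. Dissect at E15.5 to E17.5, which avoids losses after birth. Three litters of six should give about nine transgenics plus littermate controls, and even your current litters would give about five.
7. Keep each cortex separate in Hibernate E at 4°C during same-day genotyping, or plate individually and genotype afterwards.
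8. Maintain two or three separate breeding cages for replacement studs, and schedule a supply of about six females a month, since embryonic preps use up the dams.

If females are limiting, use P0 to P1 pups from four to six staggered pairs. You keep the dams, but dates are less predictable. If background doesn't matter, CD-1 females usually give ten or more embryos, though you shouldn't switch mid-study.

Before changing anything, check the cages on the morning of birth. If more pups are born than survive, add nesting material and leave the dams undisturbed for the first few days.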